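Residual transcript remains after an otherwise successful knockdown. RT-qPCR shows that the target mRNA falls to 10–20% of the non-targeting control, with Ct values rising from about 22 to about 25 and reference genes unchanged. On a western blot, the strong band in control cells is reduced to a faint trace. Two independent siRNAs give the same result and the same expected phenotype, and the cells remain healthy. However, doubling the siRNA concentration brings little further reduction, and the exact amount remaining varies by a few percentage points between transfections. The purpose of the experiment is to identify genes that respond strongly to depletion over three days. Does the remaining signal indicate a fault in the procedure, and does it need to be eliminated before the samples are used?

No, the remaining signal does not indicate a fault, and you can use the samples as they are. A three-cycle shift with stable reference genes corresponds to about 87% depletion, which is a good siRNA result. The protein loss and the matching phenotype from two independent siRNAs provide the validation that matters.

A plateau is normal, because a few cells take up little siRNA, the silencing machinery has limited capacity, and transcription continues. Differences of a few percentage points are ordinary transfection and qPCR variation. Stay with the lower concentration, since more siRNA mainly adds off-target effects.

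Go ahead with at least three independent transfections, each including both siRNAs and a matched non-targeting control, and account for transfection batch in the analysis. Prioritise genes that change substantially in the same direction with both siRNAs. If your knockdown measurements came from an earlier time point, check an aliquot from day three as well.

Genes that need very little of the protein may not respond, so an unchanged transcript does not prove independence, and some changes at three days will be indirect. A knockout or degron would be worthwhile only if you later need complete loss or immediate targets. Neither is necessary for finding strong responders.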